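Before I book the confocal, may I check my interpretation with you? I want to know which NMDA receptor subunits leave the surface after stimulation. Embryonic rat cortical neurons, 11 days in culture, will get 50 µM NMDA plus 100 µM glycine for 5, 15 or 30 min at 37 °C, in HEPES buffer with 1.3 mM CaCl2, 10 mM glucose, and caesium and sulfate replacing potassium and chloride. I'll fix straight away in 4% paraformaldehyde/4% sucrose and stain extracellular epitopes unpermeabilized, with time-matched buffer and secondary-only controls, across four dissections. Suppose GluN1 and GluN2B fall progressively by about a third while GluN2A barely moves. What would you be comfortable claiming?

Staining unpermeabilized cells reports the epitopes accessible outside at the moment of fixation, so a falling signal should mean less surface receptor, provided the cells are intact. With 50 µM NMDA, I do wonder whether they are dying. But rapid excitotoxic damage is largely swelling driven by sodium and chloride entry, and you have replaced the chloride. Calcium-dependent death generally takes hours, whereas you fix within 30 minutes. Leaky membranes would also expose internal receptors, tending to raise staining, and general disintegration would hardly spare GluN2A. So death is a poor explanation for this pattern.

If it holds across the four dissections, each normalized to its time-matched buffer control, I'd be comfortable saying that NMDA plus glycine progressively reduces surface GluN1 and GluN2B by about a third, with little change in GluN2A over 30 minutes. Since GluN1 is obligatory, its parallel fall fits preferential removal of GluN2B-containing receptors, which predominate at this age. I'd describe that as subunit-selective surface loss, consistent with internalization. Go ahead and book the confocal.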